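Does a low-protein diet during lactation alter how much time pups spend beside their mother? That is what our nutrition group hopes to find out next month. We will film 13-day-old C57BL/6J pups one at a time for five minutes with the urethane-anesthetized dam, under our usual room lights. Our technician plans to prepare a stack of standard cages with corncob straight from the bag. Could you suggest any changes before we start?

Ask your technician to save soiled bedding from every litter. Straight-from-the-bag corncob leaves most pups this age frozen in place, as bench work has taught, so both diets could yield almost no time beside the dam. Prepare each test floor from 30 cc of that pup's home bedding and 100 cc of clean corncob. Some nine in ten normally reared pups will approach on it. It hasn't been proven superior in a matched test, but it is a sound default. Go with the mixture, and measure immobility separately before attributing low contact time to weaker attachment.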